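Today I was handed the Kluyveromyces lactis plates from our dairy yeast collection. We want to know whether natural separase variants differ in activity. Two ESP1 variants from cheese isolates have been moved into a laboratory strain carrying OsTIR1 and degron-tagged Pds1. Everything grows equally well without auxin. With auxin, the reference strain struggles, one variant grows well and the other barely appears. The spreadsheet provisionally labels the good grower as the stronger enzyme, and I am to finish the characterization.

That label assumes that the reference strain struggles for lack of separase activity. Securin does help separase become active, but it also inhibits it. In S. cerevisiae, incomplete depletion can bring anaphase forward, whereas deletion delays it. Our good grower could therefore have the weaker separase. The evidence is confined to phosphosite alleles in one background of another species, so I need to establish the direction here.

First I will blot Pds1 across a synchronous cycle in auxin, since even a tenth of the normal amount could matter. Then I will repeat the dilutions at 25°C, starting with 500 µM indole-3-acetic acid and adjusting until the reference is sick but scorable.

Everything depends on the next comparison. I will give the reference strain its own wild-type ESP1 on a centromeric vector suited to K. lactis, with empty vector beside it. If the extra gene makes growth on auxin worse, excess activity is limiting, and I will relabel the good grower as less active and the poor grower as more active. If it helps, I cannot use that reading. If it does nothing, both labels stay blank.

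Assuming it hurts, I will add each variant alongside the reference gene, on plasmids and in heterozygous diploids with two degron alleles. Harm should rise from weak to normal to overactive. An effect in a heterozygote will not by itself show gain of function, because total activity is what counts.

Finally, I will add auxin half an hour before G1 release and film spindle poles every minute. An overactive variant should elongate early more often and show less pericentric Smc3-GFP on short spindles. I will set the cutoffs from untreated K. lactis cells.

I will not use a securin deletion to break ties, since either kind of variant could worsen it. My conclusions will concern activity in cells, leaving catalytic rate open.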